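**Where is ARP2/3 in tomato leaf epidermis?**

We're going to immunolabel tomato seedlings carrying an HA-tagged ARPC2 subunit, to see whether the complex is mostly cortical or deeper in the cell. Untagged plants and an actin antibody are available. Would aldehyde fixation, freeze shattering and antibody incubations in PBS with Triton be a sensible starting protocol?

**Best answer**

Include a test of the crosslinker MBS in your first run. ARP2/3 can wash out during staining with detergent, as it does in Arabidopsis pavement cells without MBS pre-fixation, despite resisting 1% Triton in microsomes. Whether tomato needs the same treatment is an open question.

Divide both tagged and untagged leaves into two batches. Pre-fix one for 20 minutes in freshly diluted 400 µM MBS, then fix for an hour in 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde. Work at room temperature in 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton, pH 6.9. Treat the other batch identically, omitting MBS. Wash, shatter, permeabilize in 0.1% Triton, and stain for HA and actin.

Compare actin-positive cells at identical settings. Keep MBS if it increases tag-specific signal, and use aldehydes alone if both batches label equally well. If both show only actin, check tag expression and the antibody, then lower the detergent. If everything is blank, improve the shattering. If you can't spare leaves for the comparison, include MBS.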